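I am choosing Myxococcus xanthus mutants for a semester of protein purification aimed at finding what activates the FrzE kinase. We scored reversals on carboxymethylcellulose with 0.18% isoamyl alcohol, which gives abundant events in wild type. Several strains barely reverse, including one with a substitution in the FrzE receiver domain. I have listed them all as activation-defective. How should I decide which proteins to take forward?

First find out which strains really lack signal. Losing an inhibitor can also nearly abolish reversals under strong stimulation, apparently through excess signal. Your receiver mutant is a likely case, so your shortlist could send you searching for activation in a brake.

1. Titrate each candidate, wild type and a kinase null from zero through the wild-type plateau. Expect that plateau near 0.15%, and sample closely around half that dose, although your conditions may shift both. An inhibitor mutant can start above wild type and then sink below it. Do not force a saturating curve. Find the crossover and compare strains on each side.

2. Wherever reversals collapse, delete the nonessential amplifier FrzZ and repeat the series, including the frzZ single mutant. This is the deciding test, because weakening the pathway should rescue excess signaling but not a shortage. For a receiver mutant, expect high-dose reversals to recover to the moderate frzZ level. At about 0.03% or less, expect the double mutant to resemble the receiver mutant, consistent with independent action of the two regulators.

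3. Exclude alcohol toxicity by introducing a hyperactive FrzCD receptor and omitting the chemical. That receptor alone causes frequent reversals. Combined with loss of the brake, it should give far fewer.

4. Verify events throughout, since stick-slip movements can blur the difference between a low rate and the null. Image about every 15 seconds for at least 10 minutes per cell. Count only direction changes accompanied by a pole switch of fluorescent FrzS, and divide by tracked time.

Take forward as activation candidates the strains that stay low across doses and are not rescued. Reclassify those with a crossover and rescue as probable inhibitor mutants. Over-signaling remains a genetic inference with an unresolved mechanism, so test each of your other candidates individually.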